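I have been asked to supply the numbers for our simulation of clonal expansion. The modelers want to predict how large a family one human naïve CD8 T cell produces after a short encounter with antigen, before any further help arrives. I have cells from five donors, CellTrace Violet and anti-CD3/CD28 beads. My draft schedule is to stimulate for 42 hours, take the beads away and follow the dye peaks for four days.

Their prediction hangs on the late division plateau. I must silence the cells' own IL-2, but antibodies alone would leave too few survivors to locate that plateau. So I'll replate with 31.6 U/mL IL-2 alongside 5 µg/mL anti-IL-2 (MQ1-17H12) and 1 µg/mL basiliximab. That is roughly triple what the antibodies can neutralize, yet with CD25 blocked it should preserve cells without prolonging division. These doses come from one laboratory, so I'll pilot them against antibodies-only wells, looking for better survival and matching mean division number. If division rises, I'll reduce the IL-2.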